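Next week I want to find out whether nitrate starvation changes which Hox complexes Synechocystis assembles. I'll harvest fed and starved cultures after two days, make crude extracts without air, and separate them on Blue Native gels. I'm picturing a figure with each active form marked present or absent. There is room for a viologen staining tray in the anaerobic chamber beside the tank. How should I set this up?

Every "absent" in my figure needs a stain capable of showing that form. Benzyl viologen in chamber gas misses the prominent 210 kDa band, probably for lack of hydrogen, so my tray could hide the very change I'm after.

I'll run three equally loaded pairs of fed and starved lanes, anoxically with 1 mM DTT. Two pairs go under 100% H2 in sealed vessels, flushed at a safely vented station. One gets 1 mM methyl viologen for the major forms, and the other gets 1 mM benzyl viologen to catch faint ones too.

The last pair gets 1 mM benzyl viologen in the chamber. I'll photograph it at the same time point as its partner, wait longer, and then move it to pure hydrogen. Anything that catches up was slow, and anything that emerges only after the move needed richer gas.

Pure hydrogen won't rescue the large band from an extract shaken in air, so the tubes stay anoxic throughout. I'll fill in the figure from the two pure hydrogen stains.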